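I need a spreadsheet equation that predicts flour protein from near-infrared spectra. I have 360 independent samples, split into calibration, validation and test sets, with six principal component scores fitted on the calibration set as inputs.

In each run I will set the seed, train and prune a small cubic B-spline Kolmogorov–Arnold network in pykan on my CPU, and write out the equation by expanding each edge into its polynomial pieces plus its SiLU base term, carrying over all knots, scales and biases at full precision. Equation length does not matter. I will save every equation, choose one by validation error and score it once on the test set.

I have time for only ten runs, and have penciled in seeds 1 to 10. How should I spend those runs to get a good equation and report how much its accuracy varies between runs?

The equation I export should be the same function as the pruned network. Each cubic spline is exactly a set of polynomial pieces, SiLU needs only an exponential, and I am keeping every knot, scale and bias. Accuracy could slip if I replaced edges with tidy symbolic approximations or rounded the coefficients, but with no limit on length I need do neither. So I have no reason to spend runs on the conversion, and each network's validation error should also be its equation's.

Leakage looks ruled out too. The samples are independent, and the principal components come from the calibration set alone, so validation and test spectra only pass through a fixed projection. Picking the best of ten on a modest validation set will probably flatter the winner, but the untouched test set takes no part in that choice.

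What remains is training itself. Different starting weights can settle into different fits and leave different edges after pruning. That is the variation I want to report, and it also supplies the candidates I choose among, so the same ten runs serve both purposes. If I varied grid size or pruning threshold along the way, I might find a better model, but the spread would then mix my choices with chance. Consecutive seeds are as good as any others, provided they reach the initialization. The pykan constructor resets the random generators from its own seed argument, so a seed set only beforehand risks being overwritten by the default, giving ten identical runs.

Ten values will give only a rough estimate of the spread, and it will describe retraining on this particular split. It won't tell me how much accuracy would change with another set of flours, but that is not what I set out to report.

I am confident the plan is sound. I will run seeds 1 to 10 with fixed settings, passing each to the constructor, and save every equation. I will report all ten validation errors with their mean, standard deviation and range, then choose the lowest and give its single test error as the estimate of its accuracy.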